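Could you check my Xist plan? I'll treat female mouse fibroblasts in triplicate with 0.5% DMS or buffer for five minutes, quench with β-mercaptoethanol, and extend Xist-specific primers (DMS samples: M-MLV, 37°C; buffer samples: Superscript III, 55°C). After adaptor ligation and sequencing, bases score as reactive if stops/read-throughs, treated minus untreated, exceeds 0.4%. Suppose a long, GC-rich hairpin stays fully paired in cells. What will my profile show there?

Consider what the hairpin experiences. During five minutes in DMS, its adenine N1 and cytosine N3 positions are buried in base pairs and acquire very little methylation. Guanine N7 can react, but this seldom stops reverse transcriptase. Residual DMS could attack the hairpin if it opened during extraction, but quenching and removing the medium should make that contribution small. It therefore leaves the treated and untreated cells in almost the same chemical state.

After purification and primer annealing, a long, GC-rich hairpin readily folds again, and here the two histories diverge. The treated copy meets M-MLV at 37°C, where the stem is very stable and the enzyme is prone to stall and fall off. The untreated copy meets Superscript III at 55°C, where the stem frays more easily and is copied more successfully. Each abandoned cDNA is ligated and counted just as if it had stopped at a methylated base.

Spontaneous stops cancel only when they occur equally in both samples, and an excess of just 0.4 percentage points is enough to score. A strong hairpin can plausibly stop several percent or more of the enzymes at 37°C. As a rough illustration, 5% stopping with M-MLV and 1% with Superscript III would leave ten times the threshold without any methylation. All three replicates would reproduce the error.

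The profile will most likely show false reactive bases, clustered where the enzyme enters the stem on its 3′ side and some way into that arm, with reduced coverage beyond. The paired hairpin could thus appear partly open. Peaks assigned to G and U would be a useful warning, but discarding them would leave the false A and C calls. Both samples should be reverse transcribed with the same enzyme, buffer and temperature, preferably Superscript III at 55°C. The stem should then score near zero, with reactivity confined mainly to exposed loop As and Cs.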